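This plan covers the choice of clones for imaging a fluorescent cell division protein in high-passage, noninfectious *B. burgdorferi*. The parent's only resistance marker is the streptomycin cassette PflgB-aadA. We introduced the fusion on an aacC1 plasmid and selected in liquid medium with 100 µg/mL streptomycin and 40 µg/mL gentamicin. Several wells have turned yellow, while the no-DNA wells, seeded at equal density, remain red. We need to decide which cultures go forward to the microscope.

Rejecting these cultures because 40 µg/mL gentamicin seems too weak would waste good candidates. That concern applies to parents carrying the PflgB-aphI kanamycin cassette, which can raise the inhibitory concentration of gentamicin roughly fourfold. Such parents need at least 80 µg/mL, checked against the parent before transformation.

Our parent carries only aadA. The streptomycin marker is not known to give appreciable protection against gentamicin, so the customary dose is appropriate. The red no-DNA wells agree with that expectation. We will proceed without a higher dose or an extra titration.

1. We will examine the yellow wells by dark-field microscopy to confirm motile spirochetes, and check that the no-DNA wells have none at the end of selection.
2. We will expand candidates in the same 100 µg/mL streptomycin and 40 µg/mL gentamicin.
3. We will test for the fusion construct by PCR, with the parent as the negative control and the plasmid as the positive control.
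4. We will freeze the confirmed clones and take them forward for imaging.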